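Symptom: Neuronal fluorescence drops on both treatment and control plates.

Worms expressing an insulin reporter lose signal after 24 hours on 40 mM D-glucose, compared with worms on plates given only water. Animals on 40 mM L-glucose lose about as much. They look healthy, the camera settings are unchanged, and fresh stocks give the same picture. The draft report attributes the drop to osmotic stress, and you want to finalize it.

Diagnosis: The cause is still unresolved. Although worms do not metabolize L-glucose, it is as chemically reactive as D-glucose and can reproduce a real glucose response. Matching drops therefore do not establish osmotic stress.

Remedy: Withhold that conclusion and rerun the assay with water, both glucoses and sorbitol side by side, keeping every solute at 40 mM. Sorbitol is a nonreducing sugar alcohol and supplies the osmotic comparison. Compare each glucose directly with it, using confidence intervals, because a nonsignificant difference between sorbitol and water proves little.

- If sorbitol lowers the signal as far as the glucoses do, the osmotic explanation is probably right.
- If sorbitol leaves the signal near baseline and both glucoses differ from it, the evidence supports glucose acting without being metabolized.
- If sorbitol is ambiguous, add a chemically unrelated osmolyte at matched osmolarity.

Follow-up: Confirm the pattern on killed food, retaining sorbitol, since a living lawn can metabolize it as well as D-glucose. Glycation could explain a shared response, but these controls do not test it.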